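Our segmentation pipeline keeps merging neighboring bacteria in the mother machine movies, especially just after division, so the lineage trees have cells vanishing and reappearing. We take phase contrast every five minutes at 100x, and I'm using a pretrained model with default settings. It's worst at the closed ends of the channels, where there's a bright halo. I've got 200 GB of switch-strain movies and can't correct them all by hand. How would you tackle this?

I'd fine-tune a model on a small set of your own corrected frames, then use tracking rules to catch the remaining errors. Default models often miss fresh septa and struggle with halos. Five-minute imaging is normally adequate, so your movies should be recoverable.

Start with about ten channels from different movies as a test set. Correct drift, crop each channel, and try subtracting an aligned empty-channel image to suppress the halo. Check that the model is meant for bacterial phase contrast and that your cell width in pixels matches what it expects. Then spend an afternoon comparing yours with Omnipose's bacterial phase model and DeLTA's mother machine model. DeLTA is attractive if you also want to replace the tracking, while Omnipose suits replacing only the masks. Either may be good enough without training.

If merges persist, correct 100 to 200 channel images in napari, favoring new divisions and closed ends but including ordinary cells and both switch states. Use one consistent rule for when a cell becomes two, checking adjacent frames. Train with the same preprocessing you'll use in production, and keep the test movies out of training.

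Next, exploit the channel geometry. Cells can't pass each other and only leave through the open end, so a disappearance mid-channel is almost always an error. When two cells become one mask of their combined length and then separate again, split that mask automatically using the neighboring frames. Require divisions to persist for two or three frames, and flag abrupt length changes for review.

Judge the result by lineage errors per cell cycle, since pixel overlap barely registers a missed septum. Run one whole movie before launching all 200 GB, and save the masks so you can retrack cheaply. If the halo remains unmanageable, analyze complete cycles from cells one or two positions down, accepting shorter lineages. Check that discarded tracks aren't enriched for one switch state, which would bias your switching rates.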